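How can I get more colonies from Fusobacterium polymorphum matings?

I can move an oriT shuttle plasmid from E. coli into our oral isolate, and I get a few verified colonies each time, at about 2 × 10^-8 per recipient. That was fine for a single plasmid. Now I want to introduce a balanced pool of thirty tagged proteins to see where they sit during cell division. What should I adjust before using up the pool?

Most people would reach for a 42°C heat shock, because it improves conjugation in some bacteria. However, the helpful stress depends on the organism. In the related F. animalis, ethanol is the better first bet and can give around four times the efficiency, while heat may add nothing. The evidence is slim even there, so test your isolate with a single plasmid.

Split several independent recipient cultures three ways: 12% (vol/vol) ethanol for 15 minutes, 42°C for 15 minutes, and no treatment. Wash the cells before they meet the donor, then mate as usual. Plate for viability before and after treatment. Choose whichever condition gives the most transconjugants per mating, since a better frequency among fewer survivors may gain you nothing. Ease the ethanol dose if many cells die.

You must also scale up. Getting all k constructs with 95% probability takes about k × ln(20k) independent transconjugants, or roughly 190 for thirty. At your present frequency, that is nearly ten billion recipients. A confirmed fourfold gain would bring it to about 2.4 billion. Allow extra for siblings, and genotype what grows.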